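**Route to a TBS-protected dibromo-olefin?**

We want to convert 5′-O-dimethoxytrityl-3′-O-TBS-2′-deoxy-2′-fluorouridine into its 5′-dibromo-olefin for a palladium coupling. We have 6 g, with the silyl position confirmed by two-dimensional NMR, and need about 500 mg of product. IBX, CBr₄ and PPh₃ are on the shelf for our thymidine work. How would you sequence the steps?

**Best answer**

A wrong silyl regioisomer is the usual fear, but your NMR assignment disposes of it.

Notice instead that the route needs a reactive intermediate on a ring whose substitution differs from your precedent. Altering a ring's preferred shape can expose such an intermediate to attack from within the molecule.

The 3′-O-TBDPS version of your fluorouridine gives mainly unusable polar material when its base is bare, perhaps because uracil reaches the aldehyde. TBS probably won't prevent that loss, though I know of no direct evidence.

I would benzoylate N3 before uncovering the 5′-hydroxyl, which gives about 50–55% over oxidation and olefination in the TBDPS series. Pilot it on 200 mg, using benzoyl chloride (1.5 equivalents) and diisopropylethylamine (1.8 equivalents) in pyridine. TBS is more acid-sensitive, so follow detritylation closely and wash with bicarbonate promptly. Confirm that both silyl and benzoyl remain, then use IBX and CBr₄/PPh₃. Scale up only if the pilot gives a useful amount of the dibromide.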